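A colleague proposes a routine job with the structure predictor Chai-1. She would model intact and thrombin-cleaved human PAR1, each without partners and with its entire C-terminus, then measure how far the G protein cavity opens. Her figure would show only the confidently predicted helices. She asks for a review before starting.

Most people would hide the floppy residues and measure straight away. However, AlphaFold 3 frequently lodges human PAR1's tail in that cavity when partners are absent. Chai-1 may or may not share the habit, but if so, hiding residues would disguise a filled site.

She should examine about 25 unedited models per form. If tails enter, the first remedy to try is repredicting the same seeds with the sequence ending at residue 390. She should then compare width distributions and, if either form shifts, use that ending for both.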